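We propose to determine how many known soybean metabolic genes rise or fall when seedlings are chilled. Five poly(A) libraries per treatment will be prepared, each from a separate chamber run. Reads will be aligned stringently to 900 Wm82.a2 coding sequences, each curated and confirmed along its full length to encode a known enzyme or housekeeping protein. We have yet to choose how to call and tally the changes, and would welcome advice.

Review: Chamber effects would be the customary objection, but the separate runs provide true replication. I also considered whether the tally could count one thing repeatedly, as happens when many reference entries absorb the same background signal. The complete Wm82.a2 annotation includes dozens of ribosomal DNA segments. These can pass ordinary filters as a block, possibly from unequal rRNA carryover, and need separate counting because they can reach a third of one direction.

That requires entries for rRNA reads to land on. This reference contains only confirmed protein-coding sequences, so residual rRNA will remain unaligned.

A standard analysis will serve. Test the counts in DESeq2, normalizing to stable housekeeping genes in the set, apply adjusted P ≤0.05 and a twofold cutoff, and report the higher and lower totals as they stand.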